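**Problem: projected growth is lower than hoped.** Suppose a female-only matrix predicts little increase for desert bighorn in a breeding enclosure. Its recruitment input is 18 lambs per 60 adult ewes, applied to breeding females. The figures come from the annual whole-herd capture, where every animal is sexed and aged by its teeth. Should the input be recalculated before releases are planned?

Recalculation is worth considering when field surveys persistently turn up too few yearlings, probably because distant observers include them with ewes and so dilute the ratio. Here every sheep is examined in the hand, and its teeth separate yearlings from adults. The 60 ewes are therefore adult females, and 0.30 is the correct ratio. Keep it, apply it only to breeding females, and multiply by the female share of lambs, which gives 0.15 at an even sex ratio. Plan the releases with that input unchanged.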